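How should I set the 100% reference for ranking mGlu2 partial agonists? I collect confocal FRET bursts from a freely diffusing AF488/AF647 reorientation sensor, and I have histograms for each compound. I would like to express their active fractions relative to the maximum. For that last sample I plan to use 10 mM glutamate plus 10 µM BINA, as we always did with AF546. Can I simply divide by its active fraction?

Yes, but make that reference with 1 µM BINA. Your AF546 dose adds fluorescent background at 488 nm, obscuring bursts and potentially biasing the denominator of every value you report. Subtracting afterward won't restore missed events. Alongside 10 mM glutamate, 1 µM still produces complete reorientation while letting bursts stand out. It is a working value from one setup, so compare receptor-free buffer with and without BINA, and check that your AF546 reorientation sensor reaches the same active fraction at either dose. Then correct each sample with its own background and divide.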